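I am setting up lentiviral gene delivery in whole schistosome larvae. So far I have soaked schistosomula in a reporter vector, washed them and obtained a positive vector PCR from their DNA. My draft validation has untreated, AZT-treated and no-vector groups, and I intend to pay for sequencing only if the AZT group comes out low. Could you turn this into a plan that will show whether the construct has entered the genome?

First, drop the rule that sequencing depends on AZT. In intact schistosomula, expect treated worms to give about as much provirus signal as untreated worms, or more, even when the vector integrates. Your rule could make you abandon a working method. Nevirapine, which needs no activation, and an integrase inhibitor can be equally ineffective. Drug exclusion or export might explain this, but neither has been tested.

1. Split DNase-treated vector into matched doses and inactivate one at 65°C for two hours. Expose parallel groups, then measure early and late vector cDNA at 24–48 hours. The heated dose should leave little above background.

2. Preamplify from the vector to abundant host retrotransposons, using two independent anchor sets, and follow with vector-specific qPCR. Relative provirus equals preamplified copies divided by copies in equally diluted, unamplified DNA. Look for a clear excess with active vector.

3. Sequence vector–genome junctions, because the heat control cannot rule out DNA delivered inside intact particles. Keep reads containing the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Remove duplicates and merge sites within 250 bases.

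4. List separately the junctions where the terminal CA of the long terminal repeat directly joins host DNA. Expect this integrase signature in only a small minority. The others may include recombination or library artifacts, so total signal is not a count of intact proviruses.

5. Keep AZT only as an exploratory group, and try the same drug and vector stocks on mammalian cells. Inhibition there validates the reagents without showing that they act in worms.

Accept transduction if heating abolishes the signal and authentic junctions are present. If either test fails, investigate plasmid carryover or unintegrated DNA. Measure reporter expression separately.

The evidence for drug insensitivity is limited and does not exclude modest inhibition, so check it afresh if you change stage or species.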